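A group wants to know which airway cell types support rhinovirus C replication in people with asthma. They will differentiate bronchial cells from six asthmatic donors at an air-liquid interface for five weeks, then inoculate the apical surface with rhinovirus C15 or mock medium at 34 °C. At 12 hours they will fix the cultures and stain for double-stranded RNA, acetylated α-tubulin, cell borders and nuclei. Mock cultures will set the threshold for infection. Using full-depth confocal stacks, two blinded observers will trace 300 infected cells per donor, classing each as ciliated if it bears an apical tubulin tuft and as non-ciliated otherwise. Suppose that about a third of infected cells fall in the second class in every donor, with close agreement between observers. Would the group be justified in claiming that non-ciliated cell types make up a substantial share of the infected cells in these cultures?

Double-stranded RNA above a mock-defined threshold is good evidence of replication, since incoming rhinovirus carries a single-stranded genome. Full-depth stacks and stained borders make it unlikely that many signals were assigned to a neighbouring cell or that tufts lay outside the imaged plane. With 300 cells from each of six donors and close agreement between observers, the proportion is also well measured. About a third of infected cells really do lack a tuft at 12 hours.

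The claim, however, concerns what type of cell the virus infected, and the tuft is scored only after the virus has had 12 hours to act on that cell. This is enough for roughly a full replication cycle, during which rhinovirus shuts down host translation, reorganises membranes and disturbs the cytoskeleton. Infected ciliated cells can lose their cilia and eventually leave the epithelium, although results on early cilia loss differ between laboratories. A cell that was ciliated at inoculation, and is now stripped but still in place, would be placed in the second class by both observers. So would an immature ciliated cell that had not yet grown a tuft.

This alternative is particularly credible because the rhinovirus C receptor, CDHR3, is expressed mainly in the ciliated lineage. If infection were confined to that lineage and a third of infected cells lost their tufts, the result would be exactly the one described. The same injury would recur in every donor, so consistency offers no protection. Mock cultures cannot settle the identity of these cells either, because their cilia have suffered no infection. Asthmatic cultures may contain abundant secretory cells, but abundance does not show that they support replication.

How much cilia loss occurs by 12 hours is uncertain, and genuine infection of other types remains possible, but the claim is not justified on this staining. The group should report infected cells without a detectable tuft, and stain parallel cultures for double-stranded RNA together with a basal-body marker and secretory and basal cell markers. Only cells positively identified as another type should count towards the claim.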